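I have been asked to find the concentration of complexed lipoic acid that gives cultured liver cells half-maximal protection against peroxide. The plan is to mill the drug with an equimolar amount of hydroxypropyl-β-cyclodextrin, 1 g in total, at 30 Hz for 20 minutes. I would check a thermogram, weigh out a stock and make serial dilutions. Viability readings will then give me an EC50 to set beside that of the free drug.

Powder milled this way can hold only about two thirds of its intended lipoic acid and still look properly complexed. Every dilution would inherit that error, inflating my EC50 by roughly half, and a vanished melting peak would give me no warning. Degradation and sticking to the milling hardware are both possible, but neither is established as the cause. The loss is also too uncertain in size for me to correct on paper.

Spray-drying retains essentially all the drug, so I will change the preparation. I need 0.87 g of cyclodextrin in 50 mL of water, with 0.13 g of lipoic acid dissolved in at 40 °C. My settings will be a 120 °C inlet and about 4.4 mL/min of feed, for an outlet near 54 °C.

The product goes into a dark cupboard. Before making stocks, I will run several portions, dissolved in 1:1 methanol and water, on a C8 HPLC column at 215 nm, and investigate any result well over 100%. I will build the concentration axis on that confirmed content.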